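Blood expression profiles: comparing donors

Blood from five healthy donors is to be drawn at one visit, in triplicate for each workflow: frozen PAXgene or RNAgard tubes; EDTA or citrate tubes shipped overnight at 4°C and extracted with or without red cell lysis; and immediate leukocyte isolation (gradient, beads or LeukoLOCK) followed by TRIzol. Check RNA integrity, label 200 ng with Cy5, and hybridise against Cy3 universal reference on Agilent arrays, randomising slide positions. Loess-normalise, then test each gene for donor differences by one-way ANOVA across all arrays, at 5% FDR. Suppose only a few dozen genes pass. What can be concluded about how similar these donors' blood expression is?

Very little can be concluded, because the short list does not show that the donors are alike. These workflows recover different material: whole blood retains abundant globin RNA, gradients can remove most granulocytes, and overnight shipping alters transcripts. Many genes will shift severalfold, often more than they differ between healthy people. Every donor shares every workflow, so the comparison is balanced, but one-way ANOVA puts all that variation into the error term, where it hides real donor differences. Loess normalisation cannot remove these gene-specific shifts. Refit with donor, workflow and their interaction, or compare donors within each workflow, and judge similarity from the sizes of the donor effects.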